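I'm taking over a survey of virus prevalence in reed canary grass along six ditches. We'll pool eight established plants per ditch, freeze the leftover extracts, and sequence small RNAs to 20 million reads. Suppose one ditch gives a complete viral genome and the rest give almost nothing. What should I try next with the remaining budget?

More depth is tempting, but these reads require a host response on top of infection. Any test with a second hurdle loses positives that can't clear it. T cells can kill tumour cells without measurably dividing, so a division screen throws out useful receptors.

My hurdle is silencing, which generates the small RNAs. It may be weak in persistent infections, and I could wrongly call five ditches clean.

Deep libraries can look empty even when most or all plants are RT-PCR positive, so the good ditch gives me no detection limit. I'll spend the money on RT-PCR of all six pools, checking primers against the assembly, including controls and sequencing the products. Then I'll test every plant in the pools that amplify and report each proportion with a binomial interval.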